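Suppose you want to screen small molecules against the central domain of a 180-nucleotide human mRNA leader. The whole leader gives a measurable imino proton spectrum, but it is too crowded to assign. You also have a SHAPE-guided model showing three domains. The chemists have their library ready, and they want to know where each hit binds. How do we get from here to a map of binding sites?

Your map will only be as good as your construct, because compounds also bind misfolded RNA. Cutting where the model suggests can leave strands that find new partners, or remove a nucleotide that supports a distant hairpin.

So record the whole leader as your reference and keep the conditions fixed. Trim both ends in 10-nucleotide steps down to the domain. Reject fragments that gain peaks or lose core peaks, provisionally those that any shorter fragment shows at their reference positions.

Now, here is the step to remember: keep cutting after a failure. Removing a stray strand can restore the fold. Mix your primers to make unequal cuts, including shorter ones. Where one fragment has extra peaks and its shorter neighbour lacks peaks, fix one end and walk the other between them, one nucleotide at a time. Then try trimming the fixed end.

Take the shortest clean match, check its imino NOESY against the leader's, and only then assign and screen. Evidence for such sharp boundaries is thin, but your walk will reveal whether you have one.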